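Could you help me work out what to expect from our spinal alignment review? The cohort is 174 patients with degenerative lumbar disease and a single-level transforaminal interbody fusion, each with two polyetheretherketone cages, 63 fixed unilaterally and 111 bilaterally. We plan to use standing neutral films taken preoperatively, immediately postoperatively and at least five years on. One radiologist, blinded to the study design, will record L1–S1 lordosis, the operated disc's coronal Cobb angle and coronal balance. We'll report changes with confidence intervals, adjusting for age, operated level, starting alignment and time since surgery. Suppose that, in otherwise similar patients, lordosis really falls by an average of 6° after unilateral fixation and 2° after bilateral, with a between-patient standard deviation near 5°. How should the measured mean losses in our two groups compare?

Lordosis is measured as the angle between lines drawn along the L1 and S1 endplates, and each patient's loss is the difference between two such readings. A reader's consistent habit of placing the lines high or low cancels in that subtraction. What remains is mostly random error, roughly 3° per film, which adds scatter without shifting the mean.

Could relying on one radiologist hide or distort a 4° difference? Distortion would need errors that differ by both fixation group and time point. The screws are visible, but the reader doesn't know the study design, and after a single-level fusion the landmarks should be about equally readable in both groups. As for hiding it, 3° per film contributes about 4.2° to a change score. Even if that comes entirely on top of your 5° spread, the standard deviation only rises to about 6.5°. With 63 and 111 patients, the standard error of the difference is then about 1.0°, compared with 0.8° for perfect readings. Your effect is still nearly four standard errors, giving power of roughly 95% or better.

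You should therefore measure mean losses close to 6° after unilateral fixation and 2° after bilateral fixation. The adjusted difference should be about 4°, with a 95% confidence interval extending roughly 2° either side, and it is very likely to exclude zero.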